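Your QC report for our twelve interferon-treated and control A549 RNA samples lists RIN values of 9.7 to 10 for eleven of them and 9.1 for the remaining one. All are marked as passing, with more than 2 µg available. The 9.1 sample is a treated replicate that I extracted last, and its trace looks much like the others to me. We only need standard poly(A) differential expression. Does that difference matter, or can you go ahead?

That difference doesn't matter, and we can go ahead with all twelve samples. A RIN of 9.1 indicates high-quality RNA, comfortably above the usual threshold of 7 to 8 for poly(A) libraries, and 2 µg is more than enough.

The slightly lower score could reflect a little extra handling time or ordinary variation in the measurement. With a trace that looks like the others, there is no reason to re-extract it or adjust for RIN in the analysis.

Keep it as a normal treated replicate. The routine gene-body coverage and sample clustering checks after sequencing are all it needs, and I would expect it to sit with the other treated samples.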